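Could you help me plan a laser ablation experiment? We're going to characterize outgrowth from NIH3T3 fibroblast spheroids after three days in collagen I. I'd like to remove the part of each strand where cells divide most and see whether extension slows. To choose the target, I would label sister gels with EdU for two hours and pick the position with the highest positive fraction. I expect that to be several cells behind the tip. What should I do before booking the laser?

EdU marks DNA synthesis, which need not peak where division does. NIH3T3 strands show rear S-phase enrichment with G2/S rising tipward, so EdU alone could misdirect your laser. Findings differ among labs, so check your sister gels.

Stain them for both EdU and the mitotic marker phospho-histone H3. Calculate positive fractions by rank from the tip, across independent preparations with enough cells to capture scarce mitoses. If the profiles agree, keep your target. Otherwise, aim at the mitotic peak, or compare ablations at several positions if mitoses are evenly spread.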